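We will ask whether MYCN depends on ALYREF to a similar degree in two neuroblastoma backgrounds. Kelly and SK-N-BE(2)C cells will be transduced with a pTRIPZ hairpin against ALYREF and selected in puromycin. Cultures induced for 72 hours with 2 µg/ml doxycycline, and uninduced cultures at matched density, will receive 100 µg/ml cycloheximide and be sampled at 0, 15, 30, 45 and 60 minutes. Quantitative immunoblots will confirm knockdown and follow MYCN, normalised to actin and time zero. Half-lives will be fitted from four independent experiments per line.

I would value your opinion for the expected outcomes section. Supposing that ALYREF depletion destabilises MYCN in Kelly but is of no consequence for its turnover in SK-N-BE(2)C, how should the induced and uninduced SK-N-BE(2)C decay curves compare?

I start with what a cycloheximide chase relies on. It suits cultured cells in which translation stops promptly, the target is abundant and decays within the sampling window, and the loading control is stable. These MYCN-amplified lines fit well. MYCN has a half-life of roughly 30 minutes, actin barely changes in an hour, and 100 µg/ml cycloheximide is ample.

The comparison also assumes that the inducer is inert, so I wonder about three days of doxycycline. At 2 µg/ml it can partly inhibit mitochondrial translation and alter metabolism or growth. To mislead me, though, that would have to shift MYCN phosphorylation or ubiquitination enough to change its half-life by roughly a quarter, about what these blots could resolve. I expect any effect to be smaller at this conventional dose, and matching density removes one indirect route. A doxycycline-treated non-targeting hairpin would help attribute the Kelly result to ALYREF, but I see no reason to predict a shift in SK-N-BE(2)C.

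I also consider that ALYREF is an mRNA export factor, so depletion might reduce MYCN synthesis without affecting turnover. That would weaken the starting band, but normalising each culture to its own time zero removes the difference. It would matter only if later bands fell below the quantifiable range, which is unlikely with so much MYCN followed over about two half-lives.

I would therefore expect the induced and uninduced SK-N-BE(2)C curves to overlap within experimental error, with a half-life ratio near one despite confirmed knockdown. As a rough illustration, both would fall to about half at 30 minutes and a quarter at 60, even if their absolute starting levels differed. Only in Kelly should the induced curve fall more steeply.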